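On a filter under the fluorescence microscope, the diatom symbiont Richelia glows orange, and ecologists count it by that colour. In some blooms, for unknown reasons, it glows red like its host's chloroplasts, and occupied hosts look empty. A count tied to one appearance omits whatever has taken another.

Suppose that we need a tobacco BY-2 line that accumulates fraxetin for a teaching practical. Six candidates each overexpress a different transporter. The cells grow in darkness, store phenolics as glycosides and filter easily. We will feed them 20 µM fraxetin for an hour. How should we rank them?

Here too the target takes several forms, and recognising only one undercounts it. Free fraxetin corresponds to the orange symbionts, and its glycosides to the red. The error can exceed a simple undercount, because in these cells an exporter can raise free fraxetin while depleting the much larger glycoside store. Ranking by the parent could therefore select a line that expels the compound.

Rank by parent plus conjugates in both cells and medium. Incubate candidates and controls at equal density, filter, and freeze both fractions immediately. Quantify by LC-MS, calibrating glycosides against fraxin. Divide the moles in cells by those in cells plus medium, check recovery against the dose, and choose the line whose retained fraction most exceeds the control's.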